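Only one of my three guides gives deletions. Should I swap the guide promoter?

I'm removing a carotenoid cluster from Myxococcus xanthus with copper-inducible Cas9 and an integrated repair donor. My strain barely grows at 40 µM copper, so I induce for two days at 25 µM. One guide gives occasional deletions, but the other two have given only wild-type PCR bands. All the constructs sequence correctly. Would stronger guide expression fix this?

Change the Cas9 induction before you reclone. Cas9 is probably limiting for the weaker guides, in which case extra guide RNA will do little. Your 40 µM limit applies to continuous expression, and cells can recover from a brief exposure to much more.

Grow for about 48 hours at 30 °C with selection and no added copper. Wash, then give 200 µM copper in fresh medium for four hours, which is about one generation. That is well below the roughly 500 µM that wild type tolerates. Leave out any antibiotic whose marker is lost during repair. Plate in soft agar without copper, wait five to seven days, and confirm candidates by sequencing and by PCR from outside the homology arms.

Screen generously. For a 95% chance of finding a deletion at frequency p, you need about 3/p colonies, or 300 at 1%.

Support for pulsing is thin and these settings may not be optimal, so compare survival and deletion frequency with uninduced and 25 µM cultures. Your best guide will probably remain best, and some guides may never work.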